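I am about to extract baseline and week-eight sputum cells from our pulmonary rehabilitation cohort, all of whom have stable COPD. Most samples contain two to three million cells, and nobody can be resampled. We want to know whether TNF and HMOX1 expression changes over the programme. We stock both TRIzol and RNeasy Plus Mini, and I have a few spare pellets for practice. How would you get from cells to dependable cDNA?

Choose RNeasy Plus, and add a bead step before its first column. Your pellets carry bacteria that probably remain whole in lysis buffer. The gDNA eliminator removes only free DNA, so theirs can end up in your RNA, exaggerating its concentration and possibly competing during random-primed reverse transcription.

1. Divide each sample into aliquots of roughly one million cells. Bigger loads would need their own validation.
2. Give each aliquot 350–600 µL of Buffer RLT Plus, with enough margin for what stays among the beads.
3. **Vortex with a mix of 0.5 and 1.0 mm ceramic beads for 5 minutes.** This opens the bacteria and makes the biggest difference. Neither a shredder nor 3 mm glass beads is an adequate replacement.
4. Centrifuge for 1 minute at 12,000 × g.
5. Run the supernatant through the gDNA eliminator and complete the purification on the flow-through, with no DNase. If you expect degraded material, consider the total RNA variant, which keeps fragments below 200 nucleotides.

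Leave the TRIzol aside, because even with beads it still requires repeated DNase. That rescue can take six rounds, raises Ct values and costs a third to a half of the total nucleic acid, including the DNA.

The method rests on few patients, so use your spare pellets first. Halve each one and give only one half the beads. Confirm that your polymerase produces no band with universal bacterial primers and no template, then use those primers on RNA that has not been reverse transcribed. You want no band from the bead-treated halves.

Finally, bacterial RNA will remain and confound integrity numbers. Amplify regions of about 75 and 400 bp from one human housekeeping transcript and calculate ΔCt = Ct(long) − Ct(short). Provided the efficiencies are comparable, a wider gap means more degradation.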